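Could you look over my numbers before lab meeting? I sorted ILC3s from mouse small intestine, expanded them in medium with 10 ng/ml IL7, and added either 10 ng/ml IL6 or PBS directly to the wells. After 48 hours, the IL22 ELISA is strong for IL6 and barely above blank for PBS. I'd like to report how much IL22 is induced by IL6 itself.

Such numbers can arise when maintenance IL7 induces little IL22 itself but amplifies IL6. Subtracting PBS leaves that amplification in your answer. Evidence for this comes from one lymphoma line, so test your ILC3s.

Wash them thoroughly, then plate vehicle, IL6, IL7, and both in IL7-free medium. Report IL6 minus vehicle as IL6's own effect. If both minus IL7 is reproducibly larger, the response is more than additive. Recalculate per viable cell and confirm that IL23 still works without IL7, because starved cells can mimic synergy.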